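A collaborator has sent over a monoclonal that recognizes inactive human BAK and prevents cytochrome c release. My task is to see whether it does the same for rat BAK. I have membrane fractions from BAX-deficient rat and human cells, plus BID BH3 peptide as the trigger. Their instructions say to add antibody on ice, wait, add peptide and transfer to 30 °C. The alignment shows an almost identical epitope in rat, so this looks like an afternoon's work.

What matters most is how much rat BAK is bound at the moment I add peptide. The alignment can't tell me that. Even a conserved epitope may bind slowly, perhaps because a nearby loop must move out of the way. That explanation is a hypothesis, and the precedent is a single antibody, but checking is cheap.

If binding is slow, the ice step could leave most rat BAK free. The peptide would then trigger irreversible release while the antibody was still binding, and I'd wrongly call it human-specific, with a perfect human control to reassure me.

First, I'll set up both species at two pre-incubation temperatures, ice and 30 °C, using 5 µg antibody in 50 µL for 30 minutes, alongside tubes without antibody. No peptide goes in until that time is up.

Second, I'll ask whether binding constants exist for rat. With antibody sites in excess at concentration C, the bound fraction approaches C/(C + KD) and gets 95% of the way there in 3/(kon × C + koff). Values from soluble protein at 25 °C would only roughly guide the warm tubes, and I can't use them for the cold ones.

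Third, I'll remove a little from each tube, add peptide and run the release assay. Heat can activate BAK by itself, so I need identically warmed controls lacking peptide, both with and without antibody. If those leak, this preparation can't be judged that way.

Fourth, the material I removed goes on a native gel. Any gain in inhibition should come with more shifted BAK.

Fifth, partial inhibition means trying longer pre-incubations until the shift stops growing. Beyond that point, I need a higher antibody concentration.

Finally, I'll send our collaborator the result for each temperature, with dose and time, and base my judgment of rat reactivity on the warmed samples.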